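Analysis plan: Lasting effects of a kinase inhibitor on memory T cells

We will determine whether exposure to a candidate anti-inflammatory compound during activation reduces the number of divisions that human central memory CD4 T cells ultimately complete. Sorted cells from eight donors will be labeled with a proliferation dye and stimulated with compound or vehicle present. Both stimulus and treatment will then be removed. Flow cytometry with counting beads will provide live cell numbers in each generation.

Division will be measured under IL-2 and CD25 blockade with IL-2 added back. Unblocked cultures could confuse altered IL-2 secretion with altered programming, whereas blockade alone risks losing the cells needed to locate the plateau. In naïve cells, about 30 U/mL IL-2 alongside the blockers maintains survival without lengthening division, even though the antibodies cannot neutralize it all. That evidence comes from one laboratory and must be revalidated for memory cells.

1. We will stimulate for 42 hours using anti-CD3/CD28 beads at a 1:1 ratio and 100 U/mL IL-2, remove the beads, wash twice, and record baseline counts.

2. Main cultures will receive complete medium with 5 µg/mL anti-IL-2 clone MQ1-17H12, 1 µg/mL basiliximab, and 31.6 U/mL recombinant human IL-2. Controls at the same density will receive either the antibodies or medium alone.

3. On each of the next four days, we will correct for expansion using C_i = N_i/2^i, where N_i is the absolute live count in generation i. Survival will be ΣC_i divided by its baseline value, and mean division number will be Σ(i × C_i)/ΣC_i.

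4. An initial run of these steps will qualify the dose in both compound and vehicle arms. Added IL-2 must improve late survival over antibodies alone, leave the fall in Myc similar, and give the same mean division number at adequately populated time points. If it increases division, we will reduce it and repeat the run before testing all donors.

5. The outcome will be the within-donor difference between compound and vehicle in maximum mean division number, taken from the main cultures.

6. Conclusions about survival will draw on all three media, since blocking and supplying IL-2 can each mask changes in its production. Should the arms differ only in plain medium, we will assay supernatant IL-2 and surface CD25 before attributing this to an altered survival program.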